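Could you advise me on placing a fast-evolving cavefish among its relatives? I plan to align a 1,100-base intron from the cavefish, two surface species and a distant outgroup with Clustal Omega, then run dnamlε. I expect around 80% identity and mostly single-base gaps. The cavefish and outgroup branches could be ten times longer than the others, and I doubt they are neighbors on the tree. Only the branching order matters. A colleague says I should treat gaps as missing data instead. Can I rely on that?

It is the right starting point, and your likely tree shape makes the choice important.

When simulated four-taxon DNA at roughly your divergence has two very long non-sister branches, running dnamlε on ClustalW alignments costs about 20 percentage points in correct trees compared with treating gaps as missing. The aligner's errors do the damage, even when the evolutionary model is exactly right. With balanced branches, the two approaches come out about even.

Your colleague's advice is therefore well founded for that setup. I suspect it holds for Clustal Omega and a real intron too, but that is an extrapolation. Ignoring gaps also leaves misaligned bases where they are, so it cannot guarantee the right placement. Here is how to find out what it does for you.

1. Draw up four-taxon trees with long cavefish and outgroup branches. Include your favored arrangement and its rivals, so that you don't reward a method merely for sharing your preference.
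2. Simulate about 300 families per tree, with 1,100 bases, roughly 80% identity, and your expected gap frequency and lengths.
3. Remove the gaps and run the bare sequences through Clustal Omega with your real settings. This is the essential step, because you will never have the true alignment of your fish.
4. From each new alignment, infer one tree with dnamlε and one with gaps as missing, using matching substitution models.
5. For each generating tree, count the families that only dnamlε gets right, b, and those that only the other method gets right, c. An excess of b over c greater than about 2√(b + c) is beyond ordinary sampling error.

If dnamlε clears that bar on the trees you consider plausible, use it. Otherwise, place the cavefish with gaps treated as missing.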